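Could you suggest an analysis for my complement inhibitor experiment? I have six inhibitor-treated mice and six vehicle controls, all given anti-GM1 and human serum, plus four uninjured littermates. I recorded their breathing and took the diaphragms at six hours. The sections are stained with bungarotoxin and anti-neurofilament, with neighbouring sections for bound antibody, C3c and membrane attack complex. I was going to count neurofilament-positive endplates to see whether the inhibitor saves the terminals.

Count the terminals that still have unbroken branches. Six hours after anti-GM1, a damaged terminal may be a cluster of bright fragments. Your count would call it positive, making vehicle mice look protected too.

1. Examine spare injured and uninjured sections first. Evidence for this pattern is narrow, so check that it occurs in your mice and save reference images before comparing treatments.
2. Have someone code the slides, then pick 100 or more endplates per mouse with the neurofilament channel hidden.
3. Call continuous, well-defined branching normal, disconnected pieces fragmented, and background staining absent. Check gaps plane by plane.
4. Divide each mouse's normal count by its total across all three classes and multiply by 100. Compare these values, six against six. Fragmented terminals always count as injured.
5. Show every class, leaving intensity secondary.

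Your littermates should be nearly all normal, and a blinded colleague should reproduce your calls. Finally, verify comparable antibody binding in the two injured groups and see whether low scores accompany complement deposition and poor breathing.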